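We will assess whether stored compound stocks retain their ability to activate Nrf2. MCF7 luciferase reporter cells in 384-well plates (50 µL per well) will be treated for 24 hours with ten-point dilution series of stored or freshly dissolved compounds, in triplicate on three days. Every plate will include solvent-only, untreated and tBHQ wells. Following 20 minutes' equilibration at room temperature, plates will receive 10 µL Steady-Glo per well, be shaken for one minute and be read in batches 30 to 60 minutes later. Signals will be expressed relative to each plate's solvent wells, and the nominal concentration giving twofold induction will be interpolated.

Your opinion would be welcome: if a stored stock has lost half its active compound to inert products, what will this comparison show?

Signal decay during batch reading could matter if wells being compared faded by different amounts. However, Steady-Glo fades over hours, each plate takes only minutes to read, and normalising to that plate's solvent wells cancels the decay they share. The 30 to 60 minute window will therefore not distort the comparison.

A stock that has lost half its compound to inert products delivers half the active dose at every dilution. Its curve will keep the same shape but shift about 0.3 log units to the right, reaching the same peak if the series extends far enough. The stored stock will need about twice the nominal concentration of the fresh one to give twofold induction.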